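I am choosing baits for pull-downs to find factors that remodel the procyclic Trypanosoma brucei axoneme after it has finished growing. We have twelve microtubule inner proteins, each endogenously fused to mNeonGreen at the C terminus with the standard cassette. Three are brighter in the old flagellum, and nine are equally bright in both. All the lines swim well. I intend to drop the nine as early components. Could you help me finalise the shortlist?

Equal brightness can arise in two ways. The protein may normally enter during assembly, or tagging may let a late protein enter prematurely. Your cassette replaces the 3′ untranslated region (UTR), which often controls expression in trypanosomes, and the tag might also weaken interactions that delay entry. Neither axonemal localisation nor good swimming rules this out, so dropping the nine could discard the very baits you want.

1. Mark those nine as unresolved, and tag each N-terminally with mNeonGreen, preserving its native 3′ UTR.
2. In cells with two flagella, divide the posterior, new flagellum's background-subtracted intensity per micrometre by the old one's. Plot this against new flagellum length for each construct.
3. Drop candidates whose ratios stay near one with both tags.
4. Keep any that favour the old flagellum only when tagged N-terminally, alongside your original three. Since either tag can perturb a protein, check these with antibodies in wild-type cells before investing in pull-downs.

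This masking is known from just two related proteins, and its mechanism is untested, so I cannot predict whether your shortlist will grow.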